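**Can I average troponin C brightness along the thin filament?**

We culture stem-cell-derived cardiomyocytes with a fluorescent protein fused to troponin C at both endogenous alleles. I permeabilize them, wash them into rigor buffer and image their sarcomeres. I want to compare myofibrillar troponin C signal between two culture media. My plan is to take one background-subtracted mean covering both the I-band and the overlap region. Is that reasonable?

Yes. Those regions need separate labeling densities when troponin C is partly exchanged into rigor muscle, where the less crowded I-band tends to take up more. Your cells built their filaments with the tag already attached, so the later rigor wash introduces no such preference.

Keep imaging settings fixed, choose myofibrils of similar width and sarcomere length, subtract background and average over whole sarcomeres. Compare the media across independent cultures. The exchange effect itself isn't seen consistently between labs, and a few line scans will let you check your own distribution.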